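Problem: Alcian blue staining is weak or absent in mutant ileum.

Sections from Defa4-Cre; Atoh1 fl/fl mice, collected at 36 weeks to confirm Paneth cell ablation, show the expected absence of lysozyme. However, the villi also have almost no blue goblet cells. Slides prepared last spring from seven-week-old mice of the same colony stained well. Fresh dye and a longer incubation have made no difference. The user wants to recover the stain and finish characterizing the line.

Likely cause: The goblet cells are missing. With age, this cross can progress from Paneth cell loss to general secretory cell loss in the small intestine, while the colon is spared. Adjusting the dye assumes that a Paneth driver leaves other lineages untouched for life, but any lineage requiring Atoh1 is at risk in the region where the driver is active.

Procedure:

1. Put mutant ileum, colon from the same mouse and age-matched control ileum through one staining run. If only the mutant ileum lacks blue cells, stop adjusting the protocol. If all three fail, check the reagents and processing.
2. Write down the lineages that depend on Atoh1. In the ileum, expect Paneth, goblet and enteroendocrine cells all to be reduced at this age, leaving mainly enterocytes.
3. Confirm their status with lysozyme, MUC2 and chromogranin A, respectively. The mutant colon should be positive for the latter two. It normally contains no Paneth cells.
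4. Stain for DCLK1, again using colon as a positive control. Evaluate ileal tuft cells on their own, as they can develop independently of Atoh1.
5. Count cells per well-oriented crypt-villus unit in both the seven-week and 36-week blocks, each against controls of the same age. Add intermediate ages to locate the transition.
6. Label each cohort by the cells it lacks. Older mice with broad loss are useful for separating small intestinal from colonic secretory functions.
7. Reserve Paneth-specific claims for validated young mice, and support them with an independent method such as a Cre-activated DTA ablation allele. This kills recombined cells and so should leave no mutant clones.

Caution: Support for this progression is qualitative and comes from a TNF-overexpressing background. Timing and completeness may differ in your colony, especially without inflammation. Do not assume the same course for other drivers, other floxed genes or brief inducible deletions.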